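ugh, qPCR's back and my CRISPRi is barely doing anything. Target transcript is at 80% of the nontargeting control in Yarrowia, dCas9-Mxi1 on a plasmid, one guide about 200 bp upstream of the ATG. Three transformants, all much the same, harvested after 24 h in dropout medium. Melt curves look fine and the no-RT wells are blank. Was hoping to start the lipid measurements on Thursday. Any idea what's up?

My best bet is guide position. Single CRISPRi guides often do little, and what matters is distance from the transcription start site (TSS), which your 200 bp from the ATG doesn't tell you. Three similar transformants also argue against a bad clone. In order of likelihood, I'd consider these:

1. The guide is misplaced or just weak. Find the TSS from published RNA-seq coverage, then design three or four guides from about 150 bp upstream to just past it, including one near the TATA box if there is one. Coexpressing two is worthwhile, as that has improved repression in Yarrowia. Check the spacers and PAMs against your own strain.

2. The repressor or guide is poorly expressed. Sequence the plasmid and run a published, validated guide in the same backbone. This is your most informative control: if it represses, your guide is the problem, and if it doesn't, check the guide cassette and blot for dCas9.

3. Some cells have lost the plasmid. This happens even under selection, and their normal transcript levels mask knockdown. Plate equal volumes on YPD and dropout, and integrate the construct if far fewer grow on dropout.

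4. The harvest time is hiding the effect. Cultures can be leaving exponential growth by 24 h, shifting both dCas9 and reference gene expression. Try a second reference gene on your existing cDNA, then sample at mid-log and in your lipid medium, since repression has to last through nitrogen limitation.

I'd hold off on the full lipid experiment. A reading of 80% is only about a third of a cycle, within ordinary qPCR noise, so you may have no knockdown at all. Order the guides today and use Thursday to trial the lipid assay on your control strain, then take forward guides that bring the transcript to roughly 30% or lower. If none does, delete the gene if it's nonessential, or swap in a weaker promoter.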